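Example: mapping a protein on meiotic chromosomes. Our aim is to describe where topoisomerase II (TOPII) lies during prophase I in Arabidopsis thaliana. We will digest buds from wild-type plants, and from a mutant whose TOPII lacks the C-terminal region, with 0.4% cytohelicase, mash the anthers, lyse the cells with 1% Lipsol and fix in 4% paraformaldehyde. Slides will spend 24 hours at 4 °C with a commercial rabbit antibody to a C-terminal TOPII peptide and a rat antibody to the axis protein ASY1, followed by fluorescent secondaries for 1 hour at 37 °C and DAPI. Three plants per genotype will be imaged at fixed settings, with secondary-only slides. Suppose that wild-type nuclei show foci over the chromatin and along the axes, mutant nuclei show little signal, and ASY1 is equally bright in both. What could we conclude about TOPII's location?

If this map proved wrong, one suspect would be the rabbit antibody binding another chromosomal protein, which secondary-only slides cannot reveal. Your mutant addresses that, because it lacks the epitope but should retain unrelated targets. Equally bright ASY1 also argues against poor spreading or antibody access, and makes bleed-through an unlikely source of the axial signal. A cross-reacting protein would have to disappear specifically in the mutant, which is unlikely.

The step your controls cannot see is lysis before fixation, when TOPII could wash away or move. Losing some soluble protein is likely, but creating the pattern would require substantial rebinding to chromosomes as the released contents are being diluted and fixed. That is much less plausible than retention of protein already bound there.

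You can reasonably conclude that TOPII forms foci on chromatin and along the ASY1-marked axes in wild-type prophase I, with the mutant supporting the staining's specificity. This describes the chromosome-bound pool at light-microscope resolution. The weak mutant signal does not show that the C-terminus is needed for localisation, since your antibody cannot detect the truncated protein wherever it lies.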